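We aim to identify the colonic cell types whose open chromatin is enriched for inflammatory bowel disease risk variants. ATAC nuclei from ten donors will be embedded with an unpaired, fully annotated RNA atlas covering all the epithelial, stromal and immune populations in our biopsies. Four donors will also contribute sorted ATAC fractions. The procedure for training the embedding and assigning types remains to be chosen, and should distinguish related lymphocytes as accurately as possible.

Reviewers commonly fear that the reference will lack some of the cell types, but this atlas covers the populations sampled.

My concern is that the categories are defined in one assay and have to be recognized in another. It is natural to build them into the training objective. Doing so, however, favors whatever separates them in the first assay, whether or not the second can see it, and this probably erodes the alignment on which transfer rests. That mechanism remains a conjecture.

In this project, lymphocyte subsets could become crisper in the atlas while more ATAC nuclei were assigned to a related subset. Their peak sets would blend, and a risk enrichment could be weakened or attributed to the wrong cells. Complete coverage by the atlas offers no protection against this.

The proposal should specify unsupervised integration. Attaching an RNA-label classifier usually doesn't improve transfer, and in GLUE it tends to reduce accuracy on the shared types themselves. Use GLUE or bindSC with counts, peaks and peak–gene priors, and only afterwards fit a 30-neighbor classifier to the embedded atlas. If the applicants wish to try supervision, they should add λ × RNA cross-entropy, with λ = 0 as the control and the same seeds and readout. Two sorted donors can serve to choose λ and two to evaluate it. Supervision should be adopted only if mean per-type recall on those last donors' nuclei rises by more than it fluctuates from run to run.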